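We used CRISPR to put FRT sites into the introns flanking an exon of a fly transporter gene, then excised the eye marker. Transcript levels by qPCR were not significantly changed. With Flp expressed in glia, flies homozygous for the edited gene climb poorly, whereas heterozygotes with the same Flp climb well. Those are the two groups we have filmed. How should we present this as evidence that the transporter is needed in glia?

Reporting a glial requirement now could mistake a whole-fly defect for a local one. Intronic FRT sites can nearly silence a gene without recombination, despite marker removal and reassuring qPCR, and your heterozygotes' intact copy would hide that.

First test climbing and stain brains for the transporter in homozygotes lacking Flp, alongside age-matched wild types and both filmed groups. Normal protein and climbing support a requirement in the Flp lineage. With partial impairment, credit Flp only for the additional deficit. Equally poor climbing means the allele is defective and leaves the responsible tissue unknown.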